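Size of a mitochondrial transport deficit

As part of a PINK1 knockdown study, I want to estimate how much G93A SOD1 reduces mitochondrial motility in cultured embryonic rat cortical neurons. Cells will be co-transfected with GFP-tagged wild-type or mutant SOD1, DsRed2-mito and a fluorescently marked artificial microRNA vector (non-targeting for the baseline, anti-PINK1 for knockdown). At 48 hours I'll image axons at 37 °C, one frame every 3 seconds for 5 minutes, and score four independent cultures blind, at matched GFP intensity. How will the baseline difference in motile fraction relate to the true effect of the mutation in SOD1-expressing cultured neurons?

Suppose the four cultures agreed, yet the estimated deficit was wrong. The cause would have to survive both blinding and intensity matching.

One candidate is the matching itself. If the microRNA marker were also green, GFP intensity would combine marker and SOD1, concealing unequal SOD1 doses. With a spectrally separate marker, the natural choice in this design, that problem disappears. The vector map settles the point.

A second is the baseline, since a non-targeting microRNA vector still adds expression load and occupies RNA-processing machinery. Both SOD1 groups carry it, however, so its general effects are shared. To distort the comparison substantially, it would have to alter the response to G93A specifically, for example by accidentally suppressing PINK1 or Miro1, or depress movement so far that little remained to lose. Neither is likely with a standard control sequence and healthy axons at 48 hours.

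A third is selection. If the worst-affected mutant neurons died before imaging, the survivors would understate the deficit. That requires considerable mutant-specific loss, whereas two days of expression in embryonic cortical neurons is more likely to impair transport than to kill a large share of cells.

The baseline difference should therefore be a fair estimate of the mutation's effect relative to wild-type SOD1 at that expression level and time, provided the marker is distinguishable from GFP. Sampling every 3 seconds for 5 minutes is adequate for classifying movement. The expected result is a lower motile fraction with G93A, best reported as both a percentage-point difference and a relative reduction.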